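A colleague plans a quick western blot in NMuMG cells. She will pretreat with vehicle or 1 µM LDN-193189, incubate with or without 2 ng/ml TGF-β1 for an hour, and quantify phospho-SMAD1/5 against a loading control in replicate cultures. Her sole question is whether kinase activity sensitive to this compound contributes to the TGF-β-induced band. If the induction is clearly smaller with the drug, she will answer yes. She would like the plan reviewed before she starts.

The design answers her question. A reviewer might pause over the single inhibitor, since in NMuMG cells this dose blocks the phospho-SMAD1/5 response to BMP4 but suppresses the TGF-β response incompletely. That matters when someone needs the arm fully off, for instance to argue that a surviving downstream response does without it. For such a claim, a BMP4 control is insufficient, and the right treatment is 1 µM LDN-193189 with 0.125 µM SB-431542, which removes the detectable induction and mostly spares phospho-SMAD2.

She is asking only about a contribution. A clear partial drop shows that LDN-193189-sensitive activity contributes, and a band left in the drug lane takes nothing away from that conclusion. Adding SB-431542 would actually blur the comparison, because it lowers TGF-β-induced phospho-SMAD1/5 by itself.

Her one-hour harvest catches the peak, and her unstimulated cultures supply a baseline for each pretreatment. She should compare the ligand-induced increase under vehicle with that under the drug. The plan is approved as written, with LDN-193189 alone.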